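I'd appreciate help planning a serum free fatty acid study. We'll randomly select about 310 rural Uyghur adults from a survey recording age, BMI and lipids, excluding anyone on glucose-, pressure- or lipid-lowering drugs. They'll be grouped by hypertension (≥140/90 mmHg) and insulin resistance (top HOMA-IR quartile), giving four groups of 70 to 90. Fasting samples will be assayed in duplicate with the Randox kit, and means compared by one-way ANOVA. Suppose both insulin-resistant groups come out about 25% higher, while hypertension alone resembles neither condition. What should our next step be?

My first question is what else separates these groups. The insulin-resistant participants will probably be heavier, the hypertensive ones older, and the sex balance may vary. Could that produce a 25% difference? Fasting free fatty acids vary between people by roughly 40%, so the gap is about 0.6 standard deviations. Their correlation with BMI is usually weak. Even allowing a correlation of 0.2 and a BMI gap of a full standard deviation, I get only about 8%. Age seems less threatening still, since the excess appears with and without hypertension. I would expect adjustment to trim the difference and leave most of it.

Triglycerides will probably differ too, but fatty acid delivery to the liver drives their production, so adjusting for them could remove real biology. Could they release fatty acids in the tube and inflate the insulin-resistant readings? That would require roughly an extra 0.1 mmol/L, which is unlikely in promptly separated, chilled serum from people not given heparin. Any proportional kit calibration error should cancel if groups share runs.

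I would take the result as an association of higher free fatty acids with insulin resistance, with no evident contribution from hypertension. The next step is to estimate it in the existing data, using a regression with insulin resistance, hypertension and their interaction, adjusted for age, sex and BMI. I would add lipids only as a sensitivity analysis and check HOMA-IR as a continuous variable. Rematching or recruiting again is unnecessary, although establishing which change comes first would need prospective follow-up.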